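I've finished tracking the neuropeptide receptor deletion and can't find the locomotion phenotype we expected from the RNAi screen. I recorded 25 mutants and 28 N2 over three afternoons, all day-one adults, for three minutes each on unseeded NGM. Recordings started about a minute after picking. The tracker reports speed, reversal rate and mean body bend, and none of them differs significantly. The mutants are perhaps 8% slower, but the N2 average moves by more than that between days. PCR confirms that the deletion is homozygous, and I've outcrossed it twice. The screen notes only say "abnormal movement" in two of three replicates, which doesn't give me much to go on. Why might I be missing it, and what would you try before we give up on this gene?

My best bet is that you're recording too soon. A minute after picking, worms are still aroused by handling and entering local search, which can mask a modulatory defect. Your day-to-day variation could also easily hide an 8% difference.

First, reanalyse with day as a blocking factor and check whether the mutants were slower on each afternoon. Mean bend may also hide a difference, because undulation tends to weaken as turning strengthens. If you can export midlines, run PCA on the N2 segment angles. Rebuild both genotypes' postures from the first two components (undulation) and from the remainder (turning), then compare each mode's summed absolute angles during forward movement.

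Then I'd try these, in order:

- Record on a thin, even lawn after 30 minutes of settling, for at least 15 minutes. The screen was presumably scored on food, where neuropeptides often affect roaming, dwelling and pausing. Run both genotypes interleaved and blind, with about six plates each on three days, treating plates as replicates.
- Challenge them with plate taps, swimming or 30 minutes off food, since baseline averages miss defects in switching state.
- Repeat the RNAi at the screen's age and temperature, using a sequence-verified clone in the screening strain with and without your deletion. A phenotype that persists when the target is absent suggests an off-target effect. Sensitised backgrounds can also contribute.

Check that the deletion really is a likely null, and ask the screener what they saw. If these tests are negative, ideally with a second allele, I'd shelve the gene, as two vague calls out of three could well be a false positive.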